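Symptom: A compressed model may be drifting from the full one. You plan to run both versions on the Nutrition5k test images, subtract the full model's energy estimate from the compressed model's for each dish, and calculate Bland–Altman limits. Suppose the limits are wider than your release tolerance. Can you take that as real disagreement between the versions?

Yes. Limits on Nutrition5k mislead when predictions are compared with its published labels. Grossly overstated weights in under 1% of test dishes widen those limits up to tenfold for mass, energy and fat, so accuracy scoring calls for auditing and correcting the labels first.

Your subtraction involves two predictions, and no label enters it. Calculate the mean difference plus and minus 1.96 standard deviations of the differences, and read the result as usual. Skip the label audit for this comparison, and treat the compressed version as outside tolerance.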